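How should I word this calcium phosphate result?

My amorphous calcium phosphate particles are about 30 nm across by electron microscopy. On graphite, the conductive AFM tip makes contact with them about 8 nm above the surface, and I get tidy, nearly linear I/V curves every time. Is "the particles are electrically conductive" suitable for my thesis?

You could be calling an insulator a conductor. Your gap is 8 nm, whatever the diameter, and leakage can produce tidy curves up to some 20 nm. Experience varies, and certain setups leak far less, so check yours. Sweep insulating and conducting particles of assorted heights on graphite with unchanged tip type and settings. Plot slope near zero bias against contact height, and trust only heights where the insulator reads as noise while the conductor stays high. Until then, write "current was observed but could not be distinguished from tip–substrate leakage."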